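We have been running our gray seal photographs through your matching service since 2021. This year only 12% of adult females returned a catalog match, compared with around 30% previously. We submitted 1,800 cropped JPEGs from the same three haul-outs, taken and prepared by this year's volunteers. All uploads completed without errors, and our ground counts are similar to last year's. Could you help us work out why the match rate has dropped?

My best bet is that this year's volunteers cropped or photographed the seals differently, since an upload can succeed with little usable coat pattern. Compare about 50 of this year's images with 50 older ones, looking for these causes in order.

1. The preparation may have changed. Crops can cut off neck and flank markings, include too much background, or be shrunk or mirrored. Recrop 100 from the originals at full resolution, following your earlier examples, and see whether matches recover.
2. The photographs may show less pattern. Dry or sandy fur, distance and oblique angles all hide markings. Select wet, side-on animals and compare years using only good images.
3. The labels or counting may differ. Check for swapped left and right sides, males or juveniles recorded as adult females, and one unmatched seal counted repeatedly.
4. The matching may have changed at our end. Resubmit 20 older images that matched before, ignoring matches to themselves. If they now fail, send us those filenames so we can check the catalog and settings.

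If none of these explains it, match 30 distinctive, unmatched females against the catalog by eye. Finding many points to missed matches. Finding few suggests different females are present, which steady counts can conceal, so compare survey dates too.

Ask the volunteers for their uncropped originals now, before any are deleted.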